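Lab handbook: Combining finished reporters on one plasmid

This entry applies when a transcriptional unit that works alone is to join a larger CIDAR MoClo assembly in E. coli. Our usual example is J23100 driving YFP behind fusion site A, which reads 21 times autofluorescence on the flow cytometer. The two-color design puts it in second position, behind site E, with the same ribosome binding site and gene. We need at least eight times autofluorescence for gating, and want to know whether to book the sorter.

Do not book yet. RNA polymerase contacts DNA upstream of the -35 box, where the scar sits, so identical parts do not guarantee similar expression. Expect J23100 to be over ten times weaker behind E than A. Translational insulators cannot prevent this.

1. Estimate the margin. A signal B times autofluorescence becomes 1 + (B - 1)/f after an f-fold drop, because background stays constant. Allow tenfold for unmeasured combinations. Here that gives 3, which fails.
2. Keep the original junction if the layout permits, since this avoids screening. Otherwise continue, and do not substitute an untested "neutral" spacer, because designed spacers also alter expression unpredictably.
3. Measure the reporter behind every junction you will use, since junction rankings differ between promoters. Take the working construct as the target and the worst context as the library template.
4. Insert 36 random bases between scar and promoter. Run inverse PCR with two 5'-phosphorylated primers, each extended by 18 degenerate bases, digest with DpnI to remove template, and blunt-ligate. Limited evidence suggests shorter spacers are less consistent.
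5. Measure about two 96-well plates of clones by flow cytometry, comparing geometric means with the reference. Test regulated promoters induced and uninduced with their regulator present, because both states matter.
6. Retest and sequence clones that match the target. The aim is the original level, so brightest is not necessarily best. If none match, change the promoter or ribosome binding site.
7. Store spacer and promoter as one part, since they were selected together. Give repeated promoters different spacers to limit recombination.
8. Change the junction or reorder the units to confirm that expression holds. Measure the final plasmid before booking, because polymerase can reach beyond the spacer.

Support comes from a few promoters on E. coli plasmids with all units on one strand, so check other arrangements directly.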